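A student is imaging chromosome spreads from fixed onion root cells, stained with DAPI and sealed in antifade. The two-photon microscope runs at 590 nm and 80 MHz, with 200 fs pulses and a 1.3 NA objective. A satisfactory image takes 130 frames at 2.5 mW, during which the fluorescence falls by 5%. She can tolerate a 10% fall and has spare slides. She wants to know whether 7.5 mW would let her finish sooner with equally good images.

She should provisionally use 7.5 mW for about 20 frames, expect a loss of up to about 7%, and confirm this on her spare slides.

Question 1: Why is tripling the power affordable?

Cubic bleaching with quadratic signal would mean 27 times faster fading and triple the dose, which would break her limit. However, exponents differ between dyes. For mounted DAPI under these conditions, a reasonable bleaching exponent b lies above 1 and no higher than 2, while the signal exponent s is about 1.7. Fading rises by 3^b, or 3–9 times, and frame number falls by 3^s, or about 6.5 times. The dose becomes 3^(b−s), or 0.5–1.4 times the original.

Question 2: How does she settle the values?

First, she measures signal per frame S against power at the specimen, in her actual mountant, and fits s on logarithmic axes below any flattening. She returns to low power, where recovered signal indicates saturation and persistent loss indicates bleaching.

Next, she records decays on fresh fields at 2.5, 5 and 7.5 mW, correcting for laser drift. She fits the rate per frame k, using initial slopes if the curves are not exponential. The slope of log k against log power gives b.

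She then compares k/S, the bleaching cost per detected photon, and chooses the fastest acceptable setting. For exponential decay, N frames lose 1 − exp(−kN). Finally, she checks images at matched counts for signal loss, structural damage and altered chromosome measurements.

Question 3: What could change the answer?

Saturation can begin near 7 mW. If signal rises only fivefold, she needs 26 frames, and the dose could reach 1.8 times, a loss near 9%. The starting exponents also have limited support, and the doses are only calculated. Another wavelength, dye, mountant or pulse regime, or live cells, would require new measurements.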